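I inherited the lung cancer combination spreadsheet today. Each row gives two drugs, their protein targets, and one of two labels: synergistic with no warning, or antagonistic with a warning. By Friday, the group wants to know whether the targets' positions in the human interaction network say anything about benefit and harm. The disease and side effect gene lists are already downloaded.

My first instinct is shortest-path separation, but the synergistic group will probably be nearer to disease and toxicity genes alike. I can't call nearness risk.

I need to know what the targets preferentially reach. I'll seed a random walk with each row's combined targets, using restart probability 0.5 and STRING scores over 400. Non-seed genes above the elbow of the sorted probabilities then go into positive-tailed preranked enrichment, and I'll compare normalized scores by rank-sum test. Disease scores should run higher with synergy, and liver and general toxicity scores with warnings. I won't trust heart or nerve toxicity scores, which may stay inverted.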